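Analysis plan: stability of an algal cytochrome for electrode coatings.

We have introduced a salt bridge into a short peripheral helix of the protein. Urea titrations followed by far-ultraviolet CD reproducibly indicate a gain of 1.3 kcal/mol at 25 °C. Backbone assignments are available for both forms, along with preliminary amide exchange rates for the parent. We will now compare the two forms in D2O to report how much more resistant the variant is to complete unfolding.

We will first establish whether the modified helix belongs to the parent's slow-exchanging core. Low protection or broadened amide resonances will classify it as labile, regardless of burial.

If it is labile, we will design for a core rate ratio near one and regard the ninefold CD prediction as a probable maximum. A two-state fit can absorb the stabilization of one independently melting helix and misreport it as global.

Both forms will share a schedule concentrated between 0.25 and 3 parental core half-lives, targeting 5% rate precision, with several late points. Early one-dimensional spectra will cover the salt bridge region, where larger changes are plausible, and serial two-dimensional spectra will cover the core. Solution conditions and oxidation state will match the titrations, and self-association will be checked.

Protection factors will equal k_intrinsic/k_observed. Provided exchange is EX2, the primary outcome will be RT ln(PF_variant/PF_parent) for the most protected amides, with other sites tabulated separately. Because precedent is sparse, any shortfall against CD will prompt linewidth, chemical shift and proteolysis comparisons before we attribute it to local stabilization.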